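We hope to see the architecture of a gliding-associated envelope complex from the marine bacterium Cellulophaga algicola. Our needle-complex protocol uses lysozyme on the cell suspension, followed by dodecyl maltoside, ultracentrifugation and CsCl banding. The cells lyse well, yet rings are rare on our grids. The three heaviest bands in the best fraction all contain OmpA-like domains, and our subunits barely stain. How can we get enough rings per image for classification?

Digest the wall after extraction. Good lysis can still leave peptidoglycan scraps, which probably carry those OmpA-like proteins into your fraction.

Start with detergent lysis, clarify, and pellet at 140,000 × g for 40 minutes. Resuspend in Tris buffer containing 500 mM NaCl, 1% dodecyl maltoside, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. Allow 15 minutes at 37 °C, spin again, and band only the pellet. The liberated contaminants should remain in the supernatant.

Evidence is limited to one species, so test both orders on a divided culture, and digest longer and cooler if heat damages the rings.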